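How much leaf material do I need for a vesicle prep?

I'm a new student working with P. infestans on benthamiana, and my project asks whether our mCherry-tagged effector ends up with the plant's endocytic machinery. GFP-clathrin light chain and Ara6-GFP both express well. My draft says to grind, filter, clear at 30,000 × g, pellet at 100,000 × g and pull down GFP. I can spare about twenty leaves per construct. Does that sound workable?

Best answer: Yield depends on your infection, but the biggest risk is your clearing step. That 30,000 × g pellet probably holds most of the effector you could pull down, so keep it and make it your first choice.

Free coated vesicles are small, which makes ultracentrifugation sound right. Plants, however, lose the coat slowly, and early endosomes still carry it. This probably lets your bait catch bigger structures that sediment sooner.

I would rewrite your draft this way.

1. Keep the two baits in different leaves, cover them densely with inoculum, and wait three to four days. Only a small minority of vesicles will be loaded.
2. Grind in detergent-free buffer and remove debris at low speed.
3. Collect the 30,000 × g pellet, then take its supernatant to 100,000 × g.
4. Resuspend the pellets without detergent and run separate anti-GFP captures, favouring the slower one if you run short.
5. Compare eluates from the same tissue weight, looking at mCherry overall and mCherry divided by recovered bait.

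Don't substitute an input blot for step 5. Both pellets can show both tags even when only one gives good co-purification, perhaps because some effector sits in pathogen vesicles. Endosome markers won't discriminate either, as both pull-downs contain them.

Before trusting a band, show that capture excludes an mCherry-tagged secreted protein that never enters host cells, along with chloroplast, Golgi and ER markers. Show that cytoplasmic effector lacking its signal peptide binds a known partner but neither bait. Verify that the fluorescent dots are membranes: they should label with FM4-64 and break up in Triton X-100 with no drop in bait protein.

The evidence for this pellet preference is mostly qualitative and covers few effectors, so check yours in both. A positive result means association, and showing an internal location takes something like protease protection.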